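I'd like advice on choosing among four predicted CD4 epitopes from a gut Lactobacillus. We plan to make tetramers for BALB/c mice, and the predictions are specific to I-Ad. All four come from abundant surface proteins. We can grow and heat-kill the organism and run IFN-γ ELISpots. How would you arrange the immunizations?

An MHC mismatch would be most people's first concern, but I-Ad is right for your mice. Think instead about how small a fraction of the organism your candidates represent. When the immune system meets many targets together, its effort is probably split, and real ones can go undetected. Injecting Lactobacillus might therefore make a usable peptide look inert. Such misses occur with one bacterium in C57BL/6 mice, so in your system this is a suspicion, which a bacteria-primed comparison group could check.

For the screen itself, immunize with the peptides and save the whole killed bacteria for recall, where they test processing on an enlarged population. Use one peptide per group, at 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. On day 12, combine 500,000 CD4 cells with 300,000 irradiated naive splenocytes per well, adding titrated bacteria, peptide alone, or nothing. Choose candidates for which both antigens give more spots above background than they do in adjuvant-only mice.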